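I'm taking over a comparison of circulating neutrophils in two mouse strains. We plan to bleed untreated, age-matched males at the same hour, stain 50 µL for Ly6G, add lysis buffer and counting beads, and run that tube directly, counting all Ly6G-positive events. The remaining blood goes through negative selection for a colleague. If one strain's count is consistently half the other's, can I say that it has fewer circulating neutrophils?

A purification sitting beside a claim about abundance makes me pause. Anything that discards material can remove more of the target from one group than another, and so manufacture a difference.

With mouse blood, the concern is platelets riding on neutrophils. They reduce recovery by negative selection, probably because the pairs get thrown out, which is why depleting donor platelets can improve yield. A strain with stickier platelets might then seem short of neutrophils.

For that to mislead me, though, something must be discarded before I count. Following my tube through, I find only additions: stain, buffer and beads. The kit handles a separate portion, and a neutrophil carrying platelets still registers as Ly6G-positive.

I'll leave the donors untreated, calculate cells per microlitre from the beads, and report such a result as a lower circulating count.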